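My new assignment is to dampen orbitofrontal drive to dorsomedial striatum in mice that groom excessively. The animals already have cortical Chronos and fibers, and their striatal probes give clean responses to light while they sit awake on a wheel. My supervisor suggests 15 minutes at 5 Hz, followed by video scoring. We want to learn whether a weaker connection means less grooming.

The videos can answer that only if the response really weakens. Low-frequency depression is a slice expectation that survives in some awake preparations and vanishes in others. Here, 5 Hz will probably resemble no induction at all, as will theta-burst. My better candidate is 60 Hz for five minutes, which can depress this pathway strongly. Support is sparse and results conflict across labs, so I must see it in our own animals.

I'll run 5 Hz, 60 Hz and test-pulse-only groups on the same schedule, probing every five seconds for half an hour before and afterward. I'll convert peak-to-peak responses on responsive electrodes to percentages of baseline and obtain one average per mouse. Each protocol's effect is its change minus the controls' change, with a confidence interval.

I'll adopt whichever protocol demonstrably lowers the response, and score grooming within the period I have verified. I also need wheel speed, because 60 Hz speeds mice up during delivery and slows them afterward. General inactivity could otherwise pass for a specific reduction in grooming.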